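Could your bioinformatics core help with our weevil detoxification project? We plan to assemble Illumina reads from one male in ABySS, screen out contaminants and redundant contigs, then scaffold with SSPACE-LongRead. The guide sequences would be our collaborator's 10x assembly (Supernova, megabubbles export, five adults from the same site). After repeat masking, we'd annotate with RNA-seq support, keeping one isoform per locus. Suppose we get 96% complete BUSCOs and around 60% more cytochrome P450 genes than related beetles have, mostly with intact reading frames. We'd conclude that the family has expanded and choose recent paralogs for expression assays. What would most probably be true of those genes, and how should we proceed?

P450 expansions are common in plant-feeding beetles, so the result would be believable, but I want to see where extra copies could enter. Keeping one isoform per locus removes splice variants, contaminant screening handles foreign genes, and mostly intact reading frames argue against fragments being counted twice. One male contributes at most two alleles, and your redundancy filter should remove much of that duplication.

That filter comes before scaffolding, though. The megabubbles export writes alternative haplotype arms as separate sequences, and five pooled adults give Supernova more variation than its diploid model expects. The guide may therefore represent one locus several times. Would that matter if it only orders your contigs? I think so, because SSPACE-LongRead can treat a contig as a repeat and place it more than once. Redundant guides could then copy your cleaned sequence into several scaffolds.

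Those copies would have intact frames, attract RNA-seq alignments and look like very recent paralogs, exactly the genes you intend to select. The 96% BUSCO score offers no protection, since it includes duplicated genes.

My expectation is that much of the excess would be artificial copies of single loci, although some real duplicates may be among them. I'd call that more likely than a true 60% expansion, without being certain.

We can help, and I'd proceed by counting P450s on the cleaned contigs before scaffolding, comparing that count and the duplicated BUSCO fraction with the scaffolded version. Then map the male's reads back and sum depth across each group of near-identical copies. Two real autosomal genes should total about twice the single-copy depth, whereas one gene represented twice should total about once. Hold the expansion claim and expression assays until candidates pass that test.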